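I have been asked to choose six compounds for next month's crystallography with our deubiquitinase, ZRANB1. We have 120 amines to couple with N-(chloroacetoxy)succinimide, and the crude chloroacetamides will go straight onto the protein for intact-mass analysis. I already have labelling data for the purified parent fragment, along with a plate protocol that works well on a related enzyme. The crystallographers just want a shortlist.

Ordinarily I would destroy leftover ester with hydroxylamine and pick the strongest labellers, but the quencher travels into the assay and can wipe out the protein's MS signal. I would then have no basis for a shortlist. ZRANB1 can respond this way, and success with a relative offers no reassurance. Since no safe concentration is established, I need to try our own construct.

First I will incubate it under full screening conditions with DMSO, hydroxylamine alone, and amine-free reaction mixture both quenched and unquenched. I will compare absolute intensities as well as masses.

If the signal holds, I can quench at that concentration. If hydroxylamine depresses it, I will leave the quench out, provided the unquenched blank leaves the protein mostly unmodified. Heavy chloroacetylation, seen as steps of 76 Da, would mean using less ester or purifying.

The plate will include reagent-only wells to measure background. I will discard anything that labels more than once and keep expected single adducts that beat the purified parent at equal concentration. Only compounds that repeat after purification go to crystallography.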